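If you studied metabolism, you'd expect a labelled precursor to give a labelled product. But give ring-labelled nicotinic acid to mice whose normal route to the coenzyme NAD+ is blocked, and the extra NAD+ can arrive unlabelled. An enzyme probably exchanges the ring in transit.

A genome engineer can be caught similarly. Guide RNAs intended to nick DNA in pairs get auditioned singly, with an enzyme that must sever both strands. Useful guides fail, possibly because the audition needs cutting machinery that the real job doesn't. Both researchers have built an extra hurdle into their measurement.

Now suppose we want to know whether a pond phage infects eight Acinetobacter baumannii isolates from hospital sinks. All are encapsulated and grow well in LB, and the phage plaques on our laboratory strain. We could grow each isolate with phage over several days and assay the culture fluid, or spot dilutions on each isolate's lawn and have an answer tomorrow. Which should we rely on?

Where is the hurdle? The quick method requires multiplication to leave a visible mark on agar. That mark is our retained ring, our second severed strand, and hosts that don't supply it get called resistant. The comparison only tells us where to look. It's a particular fact about A. baumannii, still unexplained, that phages can replicate in broth on strains whose lawns stay intact or clear without plaques.

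So rely on the cultures, and count phage, since growth curves can miss replication too. Start low, at 10^4 PFU/ml, in triplicate. Shake at 37°C for three days, transferring 1:100 daily, with a known host, phage alone and bacteria alone as controls. Then filter and titre on the laboratory strain. Two transfers leave about 1 PFU/ml of your input, and a 5 µl spot needs about 200 PFU/ml to register. If plaques keep appearing and the controls are clean, record "replicates in liquid".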